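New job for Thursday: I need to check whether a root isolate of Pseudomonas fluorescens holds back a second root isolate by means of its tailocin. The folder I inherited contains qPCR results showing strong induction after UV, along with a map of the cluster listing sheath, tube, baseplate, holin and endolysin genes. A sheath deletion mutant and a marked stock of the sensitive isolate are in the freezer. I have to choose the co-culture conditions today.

Will induction be enough? It can fail when a bacteriocin lacks a way out, as seems true of syringacin M, whose effect emerges after mixed cultures are dried and regrown. This cluster encodes a holin and an endolysin, though, so induced cells burst and release the particles themselves. I need no drying step.

I will expose the wild type and mutant to equal UV doses, add the unexposed competitor 1:1, incubate and plate selectively. My readout will be log10(competitor CFU with mutant / competitor CFU with wild type).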